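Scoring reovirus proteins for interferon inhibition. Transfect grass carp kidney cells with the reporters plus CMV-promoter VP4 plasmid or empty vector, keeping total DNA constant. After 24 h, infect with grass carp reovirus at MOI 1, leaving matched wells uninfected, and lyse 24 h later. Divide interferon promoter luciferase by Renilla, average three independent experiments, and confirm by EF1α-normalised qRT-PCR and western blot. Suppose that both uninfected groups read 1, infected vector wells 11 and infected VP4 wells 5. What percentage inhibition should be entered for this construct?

Let's follow one transfected cell. It takes up the reporters and, usually, the VP4 plasmid with them, then spends a day accumulating VP4. When virus arrives, we have a cell already stocked with a protein that it would normally make in quantity only later. Over the following hours it senses viral RNA, switches on the interferon promoter and builds up luciferase. At MOI 1, roughly 63% of cells are hit in the first round, with others exposed as virus spreads.

Could that early, abundant VP4 do something that viral VP4 doesn't? It could, since it has a head start on the sensors and lacks its capsid partners. But we are scoring what this construct does to interferon induction, and that head start is part of the assay. Our vector cells also make viral VP4, so we measure the effect of the extra supply. Overexpression limits what we can say about natural infection without changing this score.

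Is our cell still fit to respond when we lyse it? After 24 hours of infection some cells may be damaged, but an elevenfold induction shows a working response. Both groups received equal DNA and virus, and Renilla corrects for much of any cell loss or general slowdown. To explain the drop by itself, VP4 would have to roughly double Renilla relative to firefly, and only in infected cells, since the uninfected ratios match. Nothing here suggests that, and the qRT-PCR provides a readout independent of luciferase.

So we subtract the resting signal. Virus adds 11 − 1 = 10 units with vector and 5 − 1 = 4 with VP4, giving (10 − 4)/10. We enter 60% inhibition of virus-induced interferon promoter activity, noting that it is baseline-subtracted. Comparing 5 directly with 11 would give about 55%, but that counts basal activity as part of the response.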